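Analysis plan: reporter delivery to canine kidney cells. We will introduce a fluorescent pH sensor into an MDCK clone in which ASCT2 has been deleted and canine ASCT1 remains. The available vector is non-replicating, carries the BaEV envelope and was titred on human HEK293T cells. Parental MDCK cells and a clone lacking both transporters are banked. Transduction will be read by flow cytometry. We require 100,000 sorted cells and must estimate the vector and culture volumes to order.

The customary calculation takes the stated titre plus a small margin, but that titre mostly reflects human ASCT2 and may greatly overstate entry through another receptor. Human ASCT1 alone can be about a thousandfold less effective, whereas mouse ASCT1 works well. We will assume neither outcome for the dog protein and will measure entry before ordering. Fusion assays will not substitute, since fusion can be strong when entry is poor.

The target clone, parental cells and double knockout will receive MOIs of 0.3, 1, 3 and 10 under identical conditions. We will aim for about 100 positive target events per dose and subtract the double-knockout background to obtain f.

Relative efficiency will be r = −ln(1 − f)/MOI. Predictions from f = 1 − exp(−r × MOI) will be confined to the tested range. The number of cells to sort will be 100,000/(f × recovery).

If this exceeds our vector supply or sorter allocation, we will use VSV-G. Any population expanded from rare positives will be rechecked for ASCT1 expression.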